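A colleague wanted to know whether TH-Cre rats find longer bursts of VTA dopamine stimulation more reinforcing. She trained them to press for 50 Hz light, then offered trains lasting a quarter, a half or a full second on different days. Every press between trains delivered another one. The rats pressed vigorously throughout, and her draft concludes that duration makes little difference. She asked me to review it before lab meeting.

Most of us would begin by rewarding every available press, as she did. However, unequal rewards can all drive a rat to its fastest pressing, so the conclusion is premature.

I recommend piloting an uncued lockout that begins at train offset, starting near 1 s. She should test one duration daily, stepping through waits of 0, 1, 3, 10 and 0 s for ten minutes apiece, with the return to zero checking fatigue. She should then square-root the presses from the second half of each block and test whether duration interacts with wait within rats.

Calibration matters especially here, because findings conflict across labs for unknown reasons. In mice, 1 s can separate trains and 3 s can suppress them all, but gradually trained rats can keep working at 20 s intervals. She should extend the wait if every duration stays high and trim it if all collapse.

Random ratios of 5–10 also deserve a pilot. They can distinguish 20 Hz from 50 Hz in rats, though that does not establish sensitivity to duration. Larger requirements borrowed from food training may extinguish pressing.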